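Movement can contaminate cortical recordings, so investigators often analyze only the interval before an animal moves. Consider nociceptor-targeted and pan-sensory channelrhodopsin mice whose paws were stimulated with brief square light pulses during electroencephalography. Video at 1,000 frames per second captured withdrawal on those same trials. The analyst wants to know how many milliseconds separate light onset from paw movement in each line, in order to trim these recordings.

A hurried average would blend fast and slow withdrawals, placing the cutoff after some paws had moved. Split latencies at the histogram trough, usually near 75 ms, report each cluster's timing and proportion, and trim each recording before its first movement.

Slow ramps become useful when asking whether lines differ in sensory behavior more generally, since the synchronous firing evoked by pulses can obscure such differences. Here the quantity needed is reflex timing on the very trials being trimmed. The pulse latencies supply it directly, and no additional waveform is required.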